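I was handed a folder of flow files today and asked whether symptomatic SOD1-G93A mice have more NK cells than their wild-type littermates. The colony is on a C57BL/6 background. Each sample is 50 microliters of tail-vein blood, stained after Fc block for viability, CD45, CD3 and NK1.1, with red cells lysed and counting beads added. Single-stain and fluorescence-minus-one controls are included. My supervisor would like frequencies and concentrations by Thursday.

This model and this panel make me pause. In the spinal cord of symptomatic SOD1-G93A mice, microglia and CD45-high F4/80+ myeloid cells can carry NK1.1. The microglia also turn up Klrb1c, the gene for it, so the signal appears real and Fc block would not remove it. A bigger CD45+CD3−NK1.1+ population in cord need not mean more innate lymphocytes of any kind. The evidence is slim and differs between labs, so anyone with cord samples should check by separating lineages with CX3CR1 and F4/80, then confirming NK cells with NKp46 and CD49b.

My samples are blood, though. Blood has no microglia or cord macrophages, and the problem has not been shown there. The standard gate suits this job, and C57BL/6 mice carry the allele that the antibody recognizes. I will go ahead as usual.

1. I will check compensation with the single stains and inspect the time plot for unstable flow.
2. I will gate the beads separately, then select single, live CD45+ cells and draw the usual lymphocyte scatter gate.
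3. I will set the NK1.1 boundary from its fluorescence-minus-one control and apply it with genotypes hidden.
4. I will count CD3−NK1.1+ events as NK cells, keeping CD3+NK1.1+ presumptive NKT cells in their own column.
5. I will express NK cells as a percentage of live CD45+ cells. For cells per microliter, I will divide NK events by bead events, multiply by the number of beads added, and divide by 50.
6. I will compare genotypes with each mouse as one observation, giving the difference and its confidence interval. The concentrations will show whether a changed percentage merely reflects a shift in other leukocytes.

The existing files are enough for Thursday. If the mutants have a higher concentration, I will report that they have more circulating NK cells.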